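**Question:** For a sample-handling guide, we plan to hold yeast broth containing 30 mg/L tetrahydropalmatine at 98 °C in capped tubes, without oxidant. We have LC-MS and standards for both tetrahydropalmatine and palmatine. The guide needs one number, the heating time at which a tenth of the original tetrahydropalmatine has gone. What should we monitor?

**Best answer:** The natural choice, substrate loss, registers only the start of a multistep change. Such readings mislead when used to claim a later outcome, as when motionless liver flukes are scored as dead although merely paralysed. Here, palmatine formation lags far behind substrate loss, probably because partly oxidized forms accumulate, so maximizing palmatine would mean heating until it levelled off.

Your number, though, concerns the parent compound alone. A molecule that has taken the first step is no longer tetrahydropalmatine, however long it takes over the rest. The lag cannot change your answer.

Monitor tetrahydropalmatine against its standard. Chill replicate tubes at closely spaced early times, and interpolate where the concentration reaches 90% of the unheated value.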